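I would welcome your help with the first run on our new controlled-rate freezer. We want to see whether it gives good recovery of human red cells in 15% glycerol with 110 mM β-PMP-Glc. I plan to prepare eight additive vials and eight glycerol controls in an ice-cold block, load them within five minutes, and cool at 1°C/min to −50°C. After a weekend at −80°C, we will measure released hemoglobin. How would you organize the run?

Leave out the cold block, and give every vial a timed 5–10 minutes at room temperature after mixing. With the chilled handling you describe, β-PMP-Glc loses its benefit and about four fifths of the cells lyse, which you might blame on the new freezer. Loading immediately has the same effect.

Get the chamber holding at −5°C before you add anything to the cells, since leaving mixed vials out for 30 minutes also costs survival. Mix one 300 µL additive vial and its control each minute, and load each pair nine minutes after mixing. Once all have reached −5°C, nucleate them, hold for five minutes and start your ramp. Transfer them from −50°C to −80°C for the weekend.

On Monday, thaw at 37°C and measure both hemolysis and methemoglobin, because any free para-methoxyphenol can oxidize hemoglobin without breaking the cells. Judge the run against the recovery expected with this warm incubation, which is around half the cells with the additive and around a third in the controls.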